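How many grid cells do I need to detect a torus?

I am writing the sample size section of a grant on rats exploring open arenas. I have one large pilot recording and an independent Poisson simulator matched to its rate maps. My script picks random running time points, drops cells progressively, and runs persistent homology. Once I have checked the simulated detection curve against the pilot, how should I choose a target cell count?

Settle the time selection first, because it can shift both curves. Recorded tori emerge in the most active population vectors and largely disappear in random ones. Plain Poisson simulations behave oppositely.

At every cell count, analyze equally sized random and highest-activity subsets from both sources. Also simulate rates multiplied by a common oscillation, using rectified summed cosines at the pilot's spectral peaks, scaled to mean one. Check that this control reproduces the pilot's response to selection. Show all six curves, then budget using the rule you will actually apply.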